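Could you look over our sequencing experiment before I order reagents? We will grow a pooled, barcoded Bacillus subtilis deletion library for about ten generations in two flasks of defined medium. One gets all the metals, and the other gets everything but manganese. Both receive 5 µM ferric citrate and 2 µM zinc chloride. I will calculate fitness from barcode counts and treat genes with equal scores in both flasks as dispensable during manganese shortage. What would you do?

The ferric citrate in your manganese-free flask catches my eye. A fifth of that iron concentration restores normal growth to Staphylococcus aureus ΔrsaC, a manganese-sensitive mutant. My own hunch is that iron takes manganese's place in enzymes that accept either. Should any of your mutants be rescued likewise, their barcodes will hold steady, and deeper sequencing won't expose them.

I would proceed this way:

1. Deplete the medium with Chelex, restore magnesium and calcium, and withhold manganese, iron and zinc. Check that wild type grows adequately, then preculture the pool in this base.
2. Split it among the base, three flasks receiving one of those metals each at 1 µM, and your original dropout.
3. Calculate each mutant's fitness relative to neutral barcodes in every flask. Select those that decline in the base and recover with manganese, even when they also recover with iron.
4. Retest them individually. Probe specificity under calprotectin restriction, using a manganese-starvation reporter and importer deletions judged against the importer-deficient parent.

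Order enough reagents for the extra flasks, and make your calls with the iron-free counts in hand.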